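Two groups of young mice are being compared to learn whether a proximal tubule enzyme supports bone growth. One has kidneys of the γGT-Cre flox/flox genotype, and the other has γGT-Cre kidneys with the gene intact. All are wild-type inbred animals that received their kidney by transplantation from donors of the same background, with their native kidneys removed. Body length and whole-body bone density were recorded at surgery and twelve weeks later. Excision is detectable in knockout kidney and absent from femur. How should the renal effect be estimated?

Each skeletal change is the sum of ordinary growth, surgical effects, the kidney's influence and any effect of deletion elsewhere. That last term matters in mice bred with γGT-Cre, whose spines can recombine even when their femurs do not. Here the hosts are wild type, so their spines contain neither Cre nor floxed alleles, and the term is zero. Ordinary growth and surgical effects cancel between groups on average. For each readout, this leaves:

Renal effect = mean change with knockout grafts − mean change with control grafts.

Report that difference with its confidence interval. No spinal excision assay is needed.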